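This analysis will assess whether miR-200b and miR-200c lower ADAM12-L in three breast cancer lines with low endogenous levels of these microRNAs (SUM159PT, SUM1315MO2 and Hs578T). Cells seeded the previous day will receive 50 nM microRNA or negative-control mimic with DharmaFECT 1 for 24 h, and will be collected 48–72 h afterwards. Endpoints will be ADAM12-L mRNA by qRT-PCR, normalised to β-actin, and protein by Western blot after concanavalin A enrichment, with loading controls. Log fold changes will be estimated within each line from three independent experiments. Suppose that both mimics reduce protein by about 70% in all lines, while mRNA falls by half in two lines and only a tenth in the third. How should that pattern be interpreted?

This pattern will be read as repression of ADAM12-L by both miR-200b and miR-200c in all three lines, with reduced transcript abundance contributing substantially in two and little in the third.

Poor delivery could in principle explain a weak mRNA response in one line. It would, however, also weaken the protein response, and protein in that line falls by the same 70% relative to the negative-control mimic. A reduction of that size requires active mimic to have reached most of the cells. The third line will therefore be classed as responsive, and its transfection will not need to be re-optimised.

MicroRNAs both destabilise transcripts and inhibit their translation, and the balance can vary between cell types. The protein change corresponds to a log2 fold change of about −1.7, against −1.0 for mRNA in two lines and −0.15 in the third. Protein per transcript thus falls to roughly 60% of control in the first two and a third of control in the last. This is consistent with a larger translational contribution in that line, although translation and protein turnover are not measured separately here. The 10% mRNA decrease is within ordinary qRT-PCR variation and will be reported as little or no change, with its confidence interval.

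Agreement between the mimics is expected because they share a seed sequence. Whether they act directly on the ADAM12-L 3′ UTR is a separate question for a seed-site mutant reporter.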